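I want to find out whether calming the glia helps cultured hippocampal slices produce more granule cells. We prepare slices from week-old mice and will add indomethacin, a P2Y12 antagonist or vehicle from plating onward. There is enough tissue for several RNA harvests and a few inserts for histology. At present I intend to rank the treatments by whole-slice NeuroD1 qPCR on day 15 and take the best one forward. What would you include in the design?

Rank the drugs by counts of newly born granule cells, and use qPCR as supporting evidence. In every arm, add BrdU for 48 hours starting on day 0 or, in separate slices, day 7. Culture for 14 more days, then score cells carrying both BrdU and Prox1 per dentate area.

NeuroD1 could hide the very loss you hope to prevent. It identifies differentiating progenitors in living mice, yet a cultured slice can retain nearly all its NeuroD1 mRNA after losing roughly 90% of its neuron production.

For the RNA work, switch to DCX and Hes5, collecting at dissection and on days 3, 7 and 15. Calculate fold change as 2^−ΔΔCt, using a reference gene and the dissection samples. Without drugs, both should be down by around half on day 3 and by 70–80% later, although support for those values is limited.

Even these markers need checking against the counts for each compound. Indomethacin can lower DCX while raising an immature granule cell reporter, and P2Y12 blockade can maintain DCX without maintaining that reporter.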